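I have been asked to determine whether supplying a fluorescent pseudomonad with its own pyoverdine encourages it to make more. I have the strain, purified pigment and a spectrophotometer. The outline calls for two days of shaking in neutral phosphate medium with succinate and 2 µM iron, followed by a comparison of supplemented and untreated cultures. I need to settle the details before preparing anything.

My control must make almost nothing, so the iron salt matters most. Ferric chloride can leave it starved and producing heavily, making added pyoverdine look inhibitory simply because it delivers iron. Fresh ferrous sulfate at 2 µM can maintain repression for two aerated days with no chelator. I will therefore add pyoverdine first, to catch iron before it precipitates, then freshly dissolved ferrous sulfate, and subtract the dose from the final pigment concentration. This may not hold for every strain, so I will verify that my untreated culture grows and stays nearly pigment-free.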